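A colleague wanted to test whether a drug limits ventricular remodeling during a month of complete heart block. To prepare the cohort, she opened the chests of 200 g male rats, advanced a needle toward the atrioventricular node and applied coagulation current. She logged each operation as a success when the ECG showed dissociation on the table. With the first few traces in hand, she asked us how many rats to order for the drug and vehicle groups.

Block on the table does not show that a rat will be alive and blocked a month later. An energized needle sticks to myocardium and tears it on withdrawal, so she could lose half her animals to bleeding, and many survivors may conduct again. She should change electrodes before ordering, because lasting block needs no puncture.

Polish a 0.8 mm wire to a rounded end and secure it to the monopolar pencil. A 2 mm tip usually touches the aorta and kills. Through the right third intercostal space, retract the auricle with a swab. Rest the tip on the myocardium between the fat pad and aorta, clear of the vessel, and coagulate at 20 W for 5 seconds. Repeat once if block is absent after a minute, then watch for two hours.

Results differ between laboratories, so she should run a pilot with five-minute ECGs at one, two and four weeks. The number to order is the number needed divided by the fraction of all operated rats alive and blocked at four weeks.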